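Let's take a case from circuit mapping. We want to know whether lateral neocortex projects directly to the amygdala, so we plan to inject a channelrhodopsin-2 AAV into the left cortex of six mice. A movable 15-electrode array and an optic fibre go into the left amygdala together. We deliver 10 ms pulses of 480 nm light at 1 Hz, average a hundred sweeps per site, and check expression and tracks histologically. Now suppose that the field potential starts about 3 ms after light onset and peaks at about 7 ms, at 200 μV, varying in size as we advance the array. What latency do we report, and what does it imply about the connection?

Since your fibre is in the amygdala, the light excites cortical axons close to their terminals, and the delay includes almost no travel from cortex. As rough figures, channelrhodopsin needs 1–2 ms to bring an axon to threshold, and release and receptor opening take another 1 ms or so. That fits your 3 ms onset. A relay neuron would need to charge, fire and transmit, adding roughly 2–5 ms, which is hard to fit in.

Light striking the electrodes can produce a voltage that survives averaging, and its size could also vary with position. However, a photoelectric artefact starts essentially at light onset, and heating should build until the pulse ends. Yours waits 3 ms and turns over at 7 ms with the light still on, so an artefact is an unlikely explanation.

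Could the signal be just photocurrent or spikes in the axons themselves? Photocurrent begins within a fraction of a millisecond, and a fibre volley is usually early and only a millisecond or two wide. A delayed 200 μV wave rising over 4 ms fits synaptic current much better. Local glutamate receptor blockade would confirm this if needed.

The other thing that would matter is opsin in amygdala neurons, since lateral cortex lies close enough for a misplaced injection to reach them. Direct excitation should again begin almost immediately, and your histology can confirm labelled fibres without labelled cell bodies there.

Report an onset latency of about 3 ms from light onset, giving the 7 ms time to peak and 200 μV amplitude separately. With expression confined to cortex, this supports a direct, most likely monosynaptic projection to the ipsilateral amygdala, and the variation with depth fits a localised terminal field. The latency measures local terminal activation and transmission, so do not present it as the conduction time from cortex.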